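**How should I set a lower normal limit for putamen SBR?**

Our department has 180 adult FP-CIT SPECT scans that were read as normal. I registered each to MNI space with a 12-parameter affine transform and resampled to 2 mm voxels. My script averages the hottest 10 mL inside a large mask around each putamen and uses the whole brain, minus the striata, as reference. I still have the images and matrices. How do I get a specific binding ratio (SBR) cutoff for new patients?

**Best answer**

Most people would take the mean minus two standard deviations of the existing values, but those values depend on head size. Affine registration scales the whole head, whereas striatal volume grows only as about intracranial volume^0.4. Small heads therefore emerge with oversized striata. Your 10 mL captures just their brightest core, inflating SBR and potentially hiding disease.

Resize the sample before setting the cutoff.

1. Take DET = |det(A[:3,:3])|, with A mapping native millimeters to template millimeters, free of voxel scaling. Expect values around 1.4, and higher in smaller heads.
2. On each side, average the hottest **N = round(1250 × DET^0.6)** voxels. Your masks must comfortably exceed the largest N.
3. Divide by reference uptake, subtract 1, and keep the lower side.
4. Derive your limit from these values, which will run about 10% lower, and process new patients identically.

The supporting evidence comes from one camera, so plot your normal SBRs against DET before and after. The upward trend should weaken, though some will remain.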